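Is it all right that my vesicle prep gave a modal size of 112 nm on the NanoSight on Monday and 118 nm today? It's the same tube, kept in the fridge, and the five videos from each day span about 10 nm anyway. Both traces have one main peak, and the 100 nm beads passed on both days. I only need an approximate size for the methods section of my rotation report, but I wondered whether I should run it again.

Yes, that's fine, and there's no need to run it again. A 6 nm difference is about 5%, which is ordinary day-to-day variation on a NanoSight and smaller than the spread among your own videos. The mode also moves easily with small changes in focus, dilution or detection threshold. With one main peak and passing beads on both days, nothing suggests that the prep has changed.

For the report, you could write: "Vesicles had a modal diameter of approximately 115 nm by nanoparticle tracking analysis (112 and 118 nm for the same preparation measured on two days, with five videos per measurement)." These are repeat readings of one prep, so giving both values is more informative than an error bar.

While the files are handy, note down the details that usually accompany that sentence:

1. Record the instrument model, laser and software version.
2. Give the dilution, diluent, video length, camera level and detection threshold.
3. Mention the fridge storage and the 100 nm bead check.

If you want a figure, either day's averaged trace will do.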